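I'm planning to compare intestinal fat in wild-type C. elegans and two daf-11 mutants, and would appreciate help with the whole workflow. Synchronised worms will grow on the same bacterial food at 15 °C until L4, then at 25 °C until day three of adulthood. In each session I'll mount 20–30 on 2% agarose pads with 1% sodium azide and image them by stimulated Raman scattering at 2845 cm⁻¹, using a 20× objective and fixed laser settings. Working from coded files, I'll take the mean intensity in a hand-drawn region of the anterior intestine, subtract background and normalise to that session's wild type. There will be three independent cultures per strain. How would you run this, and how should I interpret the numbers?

Stimulated Raman signal at 2845 cm⁻¹ scales linearly with CH₂ concentration. Membranes and protein contribute, but they could hardly mimic a substantial fat difference, because densely packed triglyceride droplets dominate in the intestine. Sampling the same region in every strain therefore gives a sound comparison.

Run it as planned. Match worms at L4, image promptly after mounting, interleave strains, and keep the focal plane and anatomical boundaries consistent. Avoid saturation and subtract a worm-free background. Average within each culture, then compare strains with session as a block (n = 3), reporting ratios and confidence intervals.

A ratio of 1.5 means roughly 50% more lipid per volume of anterior intestine. Agreement between both mutants supports attributing the change to daf-11.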